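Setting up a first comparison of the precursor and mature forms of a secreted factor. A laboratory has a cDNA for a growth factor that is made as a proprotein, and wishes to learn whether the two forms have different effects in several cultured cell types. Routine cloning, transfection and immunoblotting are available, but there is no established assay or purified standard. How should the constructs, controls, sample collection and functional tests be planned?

Start by comparing conditioned media from transfected HEK293T cells, matched for the amount of factor, and purify protein once a difference appears.

- Make wild type, a cleavage-resistant mutant, a mature-only construct retaining the signal peptide, and empty vector. For a furin site, change the P1 and P4 arginines to alanine and scan the whole precursor, including the mature domain, for possible backup sites (R-X-X-R). Put the same small tag on the mature domain, away from its receptor-binding end.
- Switch to serum-free medium a day after transfection and collect 24 to 48 hours later. Clarify it and freeze single-use aliquots in low-binding tubes.
- Blot medium and lysate to confirm secretion, and judge processing from the medium. Repeat this in any other line you transfect, since lines differ in their proteases and a mutant that resists cleavage in one may be cut in another. If mature-sized protein persists, mutate the suspected backup site or change the line. Match molar amounts using dilution series on an anti-tag blot.
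- Apply threefold dilutions to serum-starved cells, keeping total conditioned medium constant. Measure the family's expected signal, such as phospho-ERK or phospho-SMAD, at 10 and 60 minutes, then survival or growth at two to three days. Use three independent preparations and a known pathway activator.

Many factors need their prodomain to fold, so if the mature-only construct is poorly secreted, use wild type coexpressed with furin, remembering that the cut prodomain may stay bound.

Blot the medium again after incubation with each cell type, because a few percent cleavage can explain apparent precursor activity. Finally, confirm that depleting the factor with anti-tag beads removes the effect.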